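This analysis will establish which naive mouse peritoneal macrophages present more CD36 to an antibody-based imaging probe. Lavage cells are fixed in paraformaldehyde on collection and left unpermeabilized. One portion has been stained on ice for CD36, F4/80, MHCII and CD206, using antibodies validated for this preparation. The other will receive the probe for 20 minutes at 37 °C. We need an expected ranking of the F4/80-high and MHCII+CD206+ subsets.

We will rank the subsets by background-subtracted median CD36 intensity, paired within each mouse, and expect the brighter subset to present more target.

Such rankings can fail for fatty acid uptake in living cells. The smaller, dimmer MHCII+CD206+ macrophages take up more BODIPY C16, possibly because warming brings CD36 to their surface. There, CPT1A, mitochondrial potential and Cd36/Pparg transcripts are better guides. Our cells are fixed before they are divided, so warming cannot restart trafficking. The existing stain measures the relevant pool and needs no adjustment.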